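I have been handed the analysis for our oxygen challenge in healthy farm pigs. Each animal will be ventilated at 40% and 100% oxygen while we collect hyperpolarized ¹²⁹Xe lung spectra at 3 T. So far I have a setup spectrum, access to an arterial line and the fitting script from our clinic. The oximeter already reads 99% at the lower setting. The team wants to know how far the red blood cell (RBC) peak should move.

These spectra arise as inhaled xenon dissolves in the alveolar membrane and enters red cells, giving a separate resonance in each. In human blood the RBC shift rises with saturation, which tempts me to predict no change. In pigs, however, it falls with oxygenation and apparently keeps falling after hemoglobin is full. I therefore need arterial oxygen pressure (PaO₂).

Between 180 and 390 mmHg, I will plan on shift ≈ 208.8 − 0.01 × (PaO₂ − 180) ppm. My forecast is a drop of about 2 ppm, with the membrane staying near 197 ppm. The evidence is thin, so I will request intermediate levels in random order.

We should hold inflation constant, wait about 20 minutes per level, draw blood just before scanning and postpone any gadolinium. Our clinic's bounds, set around 218 ppm, could miss the pig peak, so I will seed the fit from our own averaged spectrum. Then I will regress shift on measured PaO₂ and check that the RBC-membrane gap narrows. If both peaks move equally, I will suspect the gas reference.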